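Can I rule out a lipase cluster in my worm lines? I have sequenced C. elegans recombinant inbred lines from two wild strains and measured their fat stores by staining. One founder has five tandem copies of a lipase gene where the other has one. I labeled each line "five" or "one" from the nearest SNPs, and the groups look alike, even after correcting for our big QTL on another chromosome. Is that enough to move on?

Your labels came from the nearest SNPs, which means nobody has counted lipase genes in these lines. Tandem repeats can contract or expand without changing those SNPs. If many "fives" now have one or two copies, your groups could look alike despite a real dosage effect.

Relabel every stained line with its mean deduplicated depth across the repeat unit divided by that of unique flanking DNA. Ideally, use worms from the generation you stained. Plot these values against your old labels. If the gap between groups has halved, a marker test needs about four times as many lines, assuming a linear effect.

Now split the lines by their allele at the big QTL and regress fat on measured copies in each set. Merely correcting for that QTL can obscure an effect confined to one background. Check that each set spans a useful range, including single-copy lines, and repeat within the "five" haplotype to distinguish dosage from nearby variants.

Move on if both confidence intervals exclude an effect that matters. Little is known about how commonly arrays shift, so your labels may prove correct, in which case your comparison holds for the average effect.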